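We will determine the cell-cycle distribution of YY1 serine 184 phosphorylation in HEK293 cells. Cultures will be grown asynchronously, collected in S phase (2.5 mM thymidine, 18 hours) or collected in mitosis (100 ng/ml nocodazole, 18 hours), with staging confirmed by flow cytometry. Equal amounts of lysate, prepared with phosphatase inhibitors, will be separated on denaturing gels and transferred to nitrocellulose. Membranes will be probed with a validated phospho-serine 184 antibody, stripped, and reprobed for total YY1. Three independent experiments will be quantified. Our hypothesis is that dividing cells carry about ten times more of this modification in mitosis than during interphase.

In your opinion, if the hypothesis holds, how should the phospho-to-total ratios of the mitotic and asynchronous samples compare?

Your comparison relies on arrested cells resembling normal mitotic cells. Eighteen hours of nocodazole could add phosphorylation through stress or prolonged kinase exposure. However, it holds cells in prometaphase with their normal mitotic kinases active, and phosphate turnover continues. Stress would have to supply much of the signal to change the reading, and nothing here suggests that it does. It also would not reverse the prediction under your hypothesis. Mitotic cells collected after release from thymidine would provide a nocodazole-free confirmation.

Routine harvesting also assumes firm attachment, which HEK293 cells lack, especially in mitosis. Collect the floating cells with the attached ones and stage that same pool. DNA content alone cannot separate G2 from mitosis, so phospho-histone H3 staining would give you the actual mitotic fraction.

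Neither sample will be pure, which compresses the difference without hiding it. If interphase is one unit and mitosis ten, an asynchronous culture with roughly 4% mitotic cells averages about 1.4 units. A nocodazole culture that is 70 to 90% mitotic averages about 7.3 to 9.1.

I would therefore expect a clearly higher phospho-to-total ratio in the mitotic sample, roughly five- to sevenfold above asynchronous, provided the bands are in the linear range. Total YY1 should be broadly similar across lanes, with a strong phospho band after nocodazole, a faint one in asynchronous cells, and a similar or slightly fainter one after thymidine.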